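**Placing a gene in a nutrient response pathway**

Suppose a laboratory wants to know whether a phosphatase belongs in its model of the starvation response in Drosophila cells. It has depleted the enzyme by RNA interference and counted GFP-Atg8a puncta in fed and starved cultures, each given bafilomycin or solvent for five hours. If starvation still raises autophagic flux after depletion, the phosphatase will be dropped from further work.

That decision is sound only if the added puncta depend on autophagy. Prolonged inhibition can send reporter to aggregates or other membranes, making a defective culture appear competent. Neither good viability nor linear accumulation excludes this.

The exposure must therefore be bounded from both sides. Run a time course in normal cells and in matched Atg1 knockout cells expressing the same reporter, covering every condition to be compared. The knockout must lack appreciable autophagy. At each time, compute Δ = mean puncta with inhibitor − mean puncta with solvent.

Normal cells supply the lower bound, reached when lysosomes are impaired and Δ is consistently positive. The knockout supplies the upper bound, reached when its own Δ begins to differ from zero. Saturated counts or failing cells bring that bound forward.

Adopt a single intermediate exposure, although inhibition may be incomplete, and verify there that the confidence interval for knockout Δ excludes any effect that could reverse the decision. If the bounds leave no room, alter the dose or inhibitor. Only then compare relative flux, and confirm with a different, equally calibrated blocking mechanism.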